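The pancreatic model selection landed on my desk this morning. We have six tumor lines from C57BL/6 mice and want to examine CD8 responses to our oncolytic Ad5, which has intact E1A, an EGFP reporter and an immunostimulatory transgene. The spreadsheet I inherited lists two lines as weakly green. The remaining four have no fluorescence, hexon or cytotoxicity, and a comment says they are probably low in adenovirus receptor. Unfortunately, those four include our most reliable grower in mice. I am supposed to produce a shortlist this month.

My first impulse is to shortlist the two green lines, but that treats darkness as proof that the virus never entered. Human adenovirus can get as far as E1A expression in mouse cells and stop. Those cells may look untouched while gaining MHC I and CD80, and their tumors may respond well. A guess about receptor levels doesn't settle it. The spreadsheet is missing the column I need most, which is E1A.

I'll set up all six lines beside A549 at 0, 10, 100 and 1,000 PFU per cell and collect lysates for blotting at 24 and 48 hours. I also need wells washed and collected right after virus addition, so I can distinguish new protein from carryover. Borderline bands will go to RT-qPCR with a minus-RT control. Genome qPCR is tempting, but it would also count virions sitting outside the cells.

My rule is fixed in advance. Every line that makes fresh E1A goes on the shortlist. I'll cross one off only when it has none at 1,000 PFU per cell and A549 has worked.

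I'll still track EGFP, transgene, hexon and survival for four days, since they tell me which questions a line can answer. Our reliable grower might suit immune work while being useless for studying spread or the payload.

For flow, I'll use roughly 100 PFU per cell at an E1A-positive time point and stain for MHC I and CD80. An EGFP gate would throw away the very cells I care about, so I'll take the whole live population. I'll calculate treated over mock from background-corrected medians in three separate experiments.

The precedent is only one melanoma line with one backbone, so E1A doesn't guarantee efficacy. I'll request immunocompetent mice for vehicle, live virus, UV-inactivated virus and unarmed vector groups, beginning with five intratumoral injections of 7.5 × 10^8 PFU. Depleting CD8 cells will show whether any benefit depends on them.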